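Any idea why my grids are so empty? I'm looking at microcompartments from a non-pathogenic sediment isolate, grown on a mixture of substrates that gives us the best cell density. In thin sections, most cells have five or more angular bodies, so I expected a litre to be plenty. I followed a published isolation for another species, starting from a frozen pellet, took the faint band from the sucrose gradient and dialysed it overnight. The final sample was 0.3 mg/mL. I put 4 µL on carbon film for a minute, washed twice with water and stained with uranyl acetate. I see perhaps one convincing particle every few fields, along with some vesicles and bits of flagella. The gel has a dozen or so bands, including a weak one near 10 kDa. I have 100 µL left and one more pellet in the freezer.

Most likely, the compartments were lost or broken during purification, and much of your 0.3 mg/mL is contaminating protein. A dozen bands is plausible for microcompartments, but the shell band near 10 kDa should be strong.

I'd consider these causes, in order:

- You collected the wrong fraction. Another species' protocol may leave your particles in a discarded pellet or elsewhere in the gradient. Mixed substrates can also induce several compartment types, so your band could be a minor population. Check the genome for multiple loci, if you have it.
- The shells fell apart during thawing, lysis or dialysis. Compare grids before and after each step, and replace overnight dialysis with a quick desalting column.
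- The particles aren't sticking, or dislike water. Use freshly glow-discharged carbon, adsorb for five minutes and wash with Tris or HEPES buffer, avoiding phosphate, which precipitates uranyl stain.

Try that grid first. Then spin 50 µL of your sample at 20,000 × g for 30 minutes, resuspend in 10 µL for another grid, and compare equivalent amounts of pellet and supernatant on a gel. If the 10 kDa band stays in the supernatant even after an hour at 100,000 × g, it is probably disassembled shell or a contaminant. Mass spectrometry would identify it and, with a genome, its locus.

Save the frozen pellet until you have those results, and use a quarter for a pilot. Lyse with lysozyme, DNase and mild detergent to reduce vesicles, starting with 50 mM Tris pH 8, 200 mM KCl and 5 mM magnesium chloride. Check lysis by phase contrast and clear gently, at about 5,000 × g. Keep every pellet, supernatant and gradient fraction, and choose by gel and EM, since the visible band may be mostly membrane.

If recovery remains poor, use fresh cells grown with a single likely inducing substrate, even at lower density. Vortexing and washing them before lysis will remove many of the flagella.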